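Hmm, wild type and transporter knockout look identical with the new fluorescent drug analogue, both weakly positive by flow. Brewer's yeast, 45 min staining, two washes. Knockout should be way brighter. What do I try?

My first suspect is that the weak signal is mostly autofluorescence or surface binding, with little probe inside. Try these in order:

1. Run unstained cells of both strains, confirm the laser and filter, and check by microscopy. A bright rim suggests wall binding.
2. Stain log-phase cells at 1, 5 and 20 µM for 45 and 120 minutes, comparing rich medium with buffer plus glucose. Starved wild type can't pump, and if yours is a tagged azole, labelling may need growth as well as glucose.
3. Compare unwashed cells with one ice-cold wash, read immediately, since probe may be leaking out. Gate out dead cells.
4. Run rhodamine 6G alongside if this is a PDR5 knockout, or otherwise a known substrate. Use buffer plus glucose for rhodamine, which can label poorly in rich medium. If that fails too, verify the deletion by PCR.

If only the control dye separates them, your analogue probably enters poorly, escapes that transporter or uses others. Try a multiple-pump or pdr1 pdr3 knockout.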